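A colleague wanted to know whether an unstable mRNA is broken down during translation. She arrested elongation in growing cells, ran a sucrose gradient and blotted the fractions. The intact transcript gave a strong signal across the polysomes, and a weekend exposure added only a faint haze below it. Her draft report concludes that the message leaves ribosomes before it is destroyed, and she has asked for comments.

The conclusion is premature, because ongoing synthesis supplies enough intact mRNA to swamp any ribosome-bound fragments. She should block transcription with actinomycin D (5 µg/mL) for about one half-life, then add emetine (100 µg/mL) for ten minutes and harvest. The wait costs about half the full-length signal, but it catches existing molecules partway through decay with no new ones arriving. Fragments therefore gain in proportion, even with normal nucleases. This timing is not widely tested, so she should run a shorter wait and an emetine-only sample alongside.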